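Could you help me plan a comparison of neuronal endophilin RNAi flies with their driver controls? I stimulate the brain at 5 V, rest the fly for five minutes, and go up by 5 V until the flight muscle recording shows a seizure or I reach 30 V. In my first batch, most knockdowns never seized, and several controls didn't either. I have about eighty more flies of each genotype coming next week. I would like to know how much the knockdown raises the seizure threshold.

The usual approach is to enter non-seizing flies as "above 30 V" in a censored model, but that assumes the failed trains left them unchanged. Weak trains can apparently protect against later seizures despite five-minute rests, and more in some genotypes than others. Your quiet knockdowns might have seized readily had their first train been strong. Use the new flies to find out.

1. Pilot low and high starts in fresh flies before trying longer pulses. Choose a high start comfortably above the voltage at which responders typically seize.
2. Randomize each genotype between two arms, which is the essential change. Use 5, 10, 15, 20, 25 and 30 V in one and 20, 25 and 30 V in the other, adjusted to your pilot.
3. Give 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, until the first seizure. Check giant fiber responses with single pulses to identify failed preparations.
4. Make the fraction seizing your primary outcome, comparing genotypes within each arm by Fisher's exact test.
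5. Report first-seizure voltages separately for low-start responders, labeled as a selected subset. The high arm cannot resolve thresholds below 20 V.
6. From the fractions, calculate D = (knockdown − control, low start) − (knockdown − control, high start). Its standard error is about √Σ[p(1−p)/n], using each of the four groups' fraction p and size n. Forty flies per group gives a 95% interval of roughly ±30 percentage points.

Fit a censored model only if each genotype's fraction seizing agrees across arms. Resistance in both arms supports lower baseline susceptibility. Resistance confined to the low start suggests stimulation history, which you can separate from time mounted by delaying another high-start group for 15 minutes.

Evidence for this protection is thin, and some strains show little of it, so let your own two arms decide.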